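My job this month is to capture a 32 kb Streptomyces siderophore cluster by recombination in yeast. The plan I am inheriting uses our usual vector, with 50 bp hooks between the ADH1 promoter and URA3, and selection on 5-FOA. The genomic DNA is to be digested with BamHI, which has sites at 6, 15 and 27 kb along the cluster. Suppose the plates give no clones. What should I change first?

Empty plates make me think of the hooks. Some Streptomyces clusters give nothing with 50 bp hooks, yet are captured by 1 kb arms flanking the whole promoter-URA3 cassette, with 5-FOA selection. But either design needs both boundaries on one genomic fragment, and BamHI cuts my cluster three times. No fragment carries both ends, so longer arms would fail too. I will find an enzyme that leaves the cluster and both hook sequences on a single piece, digest fresh DNA, and repeat the capture with the vector I already have.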